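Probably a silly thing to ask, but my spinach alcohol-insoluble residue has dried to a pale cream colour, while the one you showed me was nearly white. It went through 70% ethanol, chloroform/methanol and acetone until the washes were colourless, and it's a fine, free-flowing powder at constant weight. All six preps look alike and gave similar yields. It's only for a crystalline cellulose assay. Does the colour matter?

No, pale cream is perfectly normal for spinach residue. The shade varies between batches of leaves and usually comes from traces of oxidised phenolics and other material that stays with the precipitated protein. Colourless washes, constant weight and six similar yields are just what you want.

The acetic/nitric acid step of the usual Updegraff assay removes most of that material along with the non-cellulosic polysaccharides, so there is no need for more washing.

Keep the powder capped in a desiccator until you weigh it, and go ahead. The step to take care over is washing the pellet after the acid treatment, as it is easily lost, so leave a little liquid behind each time.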